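A sensory neuron can glow intensely after high-dose delivery of a fluorescent gene, yet lack the Nissl stain by which neurons are recognised, possibly because overexpression disturbs protein synthesis. A count of stained neurons then omits some of the most heavily loaded cells and conceals toxicity.

Tumour T cells pose a similar problem. After vaccination against a self antigen, probes that bind their receptors can find fewer cells than a test of cytokine production does, probably because impaired cells hold the probe poorly. In both cases, the condition being studied weakens the signal that admits a cell to the count.

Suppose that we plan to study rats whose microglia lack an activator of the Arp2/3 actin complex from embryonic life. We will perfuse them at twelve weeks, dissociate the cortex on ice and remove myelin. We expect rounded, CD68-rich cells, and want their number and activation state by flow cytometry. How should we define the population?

Here too, altered cells must be recognised by molecules that the alteration may change. The customary CD11b-positive, CD45-low gate corresponds to the Nissl stain and the receptor probe. If the most affected microglia lose CD11b, we will report too few cells and too mild a phenotype.

There is a specific reason for suspicion. In mice, microglia made reactive by developmental Arp2/3 loss can remain CD45-low while splitting into CD11b-high and markedly CD11b-low populations. Rounded shape therefore does not predict a CD45 rise, and CD11b may fail as an identifier. The cause is unknown and the evidence comes from one model, so in rats the split is a possibility to test.

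Gate live, single CD45-positive cells and exclude CD3-positive T cells, B cells, monocytes and neutrophils with rat-appropriate antibodies. Inspect the entire CD11b range against a control lacking only that antibody. If two populations appear in the CD45-low band, keep both, and report low/(low + high) for each animal.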